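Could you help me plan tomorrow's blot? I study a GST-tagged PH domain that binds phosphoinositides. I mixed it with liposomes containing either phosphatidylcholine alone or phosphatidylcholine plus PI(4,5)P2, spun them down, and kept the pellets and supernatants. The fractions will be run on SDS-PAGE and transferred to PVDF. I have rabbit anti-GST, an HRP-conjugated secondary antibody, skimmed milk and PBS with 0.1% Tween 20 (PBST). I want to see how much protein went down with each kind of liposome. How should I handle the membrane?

The usual approach is to block the membrane and then probe it, and its flaw shows when the targets are lipids spotted on the surface. Blocking first can then weaken or erase binding, possibly because bulky blocking proteins cover the small head groups. For those overlays, the dried membrane goes directly into fresh blocker that already contains the test protein.

Your membrane, however, will carry protein transferred from a gel. The lipid binding took place in the tube, and the antibody only has to find GST. This is an ordinary western blot, so block first as usual.

1. Load equal proportions of each pellet and supernatant, along with an input sample and a molecular weight marker. Include fractions from protein spun without liposomes, since aggregates can pellet by themselves.
2. Run the gel and transfer to PVDF that has been wetted in methanol and equilibrated in transfer buffer. Check for even transfer with Ponceau S, and then rinse out the stain.
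3. Block for one hour at room temperature in fresh 5% skimmed milk in PBST.
4. Incubate for one hour with anti-GST in blocking buffer, at the supplier's recommended dilution.
5. Wash four times for 10 minutes each in PBST.
6. Incubate for one hour with the secondary antibody in blocking buffer, and repeat the washes.
7. Add chemiluminescent substrate and take several exposures, keeping one in which no band is saturated.

For each sample, subtract the local background and divide the pellet signal by the sum of the pellet and supernatant signals. A dilution series of the input will show whether your bands lie in the linear range. If independent repeats put more protein in the PI(4,5)P2 pellet than in either the phosphatidylcholine pellet or the liposome-free control, you have good evidence of binding.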